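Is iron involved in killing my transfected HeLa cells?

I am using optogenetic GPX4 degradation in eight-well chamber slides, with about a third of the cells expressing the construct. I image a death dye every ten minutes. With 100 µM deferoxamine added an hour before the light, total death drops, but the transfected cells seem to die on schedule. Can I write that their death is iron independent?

Most people would lengthen the preincubation, but even several hours can leave triggered cells unprotected. Deferoxamine penetrates poorly, so your lower total probably reflects blocked spread to neighbors.

Before claiming independence, repeat with the permeable chelator 2,2′-bipyridyl at 100 µM, added before illumination and never washed out. Pick out transfected cells while their tag is still visible, and compare their survival with vehicle. Rescue points to an iron requirement. Not every lab sees this split, so test it by keeping a deferoxamine chamber, and check bipyridyl toxicity on an unilluminated slide.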